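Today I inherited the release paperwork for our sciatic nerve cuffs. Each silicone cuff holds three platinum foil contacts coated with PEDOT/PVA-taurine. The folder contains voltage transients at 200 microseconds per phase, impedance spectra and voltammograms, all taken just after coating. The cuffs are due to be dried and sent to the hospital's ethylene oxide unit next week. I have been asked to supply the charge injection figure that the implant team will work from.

Ordinarily I would calculate the limit from the filed transients and confirm it later with a quick voltammogram, but that could overstate what the finished cuffs deliver. Drying and ethylene oxide tend to reduce this coating's injection limit, while storage capacity may show nothing at first. Putting it in a cuff gives me no reason to expect otherwise.

I need to reserve test cuffs from next week's load. After aeration, I will give them 24 hours in buffered saline and repeat the charge-balanced biphasic pulsing. I will take the access step off the voltage at the end of the cathodic phase and find the current that brings the remainder to −0.6 V against Ag/AgCl. That current times 200 microseconds, divided by geometric contact area, gives the limit. The cuff averages become my release baseline.

I cannot borrow a percentage loss because the evidence is too thin. I will calculate each cuff's own ratio and include some that are only dried and rewetted. The implant team must still check polarisation on the nerve.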